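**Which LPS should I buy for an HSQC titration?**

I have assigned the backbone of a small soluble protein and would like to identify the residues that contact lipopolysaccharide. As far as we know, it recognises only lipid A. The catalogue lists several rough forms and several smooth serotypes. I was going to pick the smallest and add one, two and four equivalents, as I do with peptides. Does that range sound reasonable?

**Best answer:** Buy smooth LPS, highly purified, even though your protein ignores the O-antigen. That long sugar chain helps spread the material through water. Rough forms dissolve so badly that four equivalents on paper may leave your protein almost unoccupied, giving an unchanged spectrum despite a real site.

Work in mg/mL, since the molecules vary in length, and prepare the stock in your NMR buffer with no detergent. Make the first point about 0.1 mg/mL. Calculate I/I₀ for every peak, where I₀ is its intensity without LPS, before going higher. By 0.2–0.5 mg/mL some proteins lose a whole domain's signals, probably because they ride on large micelles, and that cannot pinpoint residues.

If your ratios stay steady, continue to roughly 0.8 mg/mL, or towards 2 mg/mL for weak effects. Look for neighbouring residues moving by hundredths of a ppm. Saturation is unlikely, so skip the Kd fit.

The mapping evidence is limited to E. coli transport proteins with a laboratory-purified preparation. Test any commercial lot on one sample first.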